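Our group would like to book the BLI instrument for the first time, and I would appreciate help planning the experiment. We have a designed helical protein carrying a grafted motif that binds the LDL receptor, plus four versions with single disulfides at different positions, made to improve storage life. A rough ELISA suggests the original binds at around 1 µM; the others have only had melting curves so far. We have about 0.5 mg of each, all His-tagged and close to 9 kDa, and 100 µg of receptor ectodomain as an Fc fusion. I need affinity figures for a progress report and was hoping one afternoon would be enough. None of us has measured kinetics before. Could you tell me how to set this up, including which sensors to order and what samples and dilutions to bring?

Order one tray of anti-human Fc capture sensors (AHC or AHC2 on an Octet, assuming your Fc is human), load the receptor, and keep your proteins in solution. The reverse arrangement would exaggerate affinity because the Fc fusion is dimeric. You have ample material, but I would book a three-hour pilot plus a separate afternoon.

Please bring:

- About 100 mL of 20 mM HEPES pH 7.4, 150 mM NaCl, 2 mM calcium chloride, 0.05% Tween 20 and 0.1% BSA. The receptor needs calcium, so avoid EDTA and phosphate, and leave out reducing agents.
- About 150 µg of each protein, ideally SEC-purified, at 50 µM (0.45 mg/mL) or more. Exchange into this buffer and measure concentration before adding BSA and Tween. Check the variants on a nonreducing gel, since disulfide-linked dimers can look misleadingly tight.
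- About 40 µg of receptor, to dilute to 10 µg/mL.
- Black flat-bottom 96-well plates, allowing 200 µL per well.

Use the pilot to test all five proteins at 10 nM, 100 nM, 1 µM and 10 µM, plus a buffer blank. A disulfide added for storage, even far from the motif, can shift the helices carrying it and sometimes tighten binding tenfold or more, so the original's range may not suit the variants.

Soak the sensors for at least ten minutes. At 25°C and 1,000 rpm, run a 60-second baseline, load to about 1 nm, then allow 180 seconds for a second baseline, 120 for association and 300 for dissociation. Subtract the blank and a matching series on sensors carrying an unrelated Fc protein, or bare sensors if you have none.

Expect small signals, perhaps 0.1 nm or less, from a 9 kDa protein. If binding washes off completely, reuse the loaded sensors without acid regeneration. If the signal is too weak, load more receptor or move to SPR.

For the main run, prepare seven threefold dilutions centered on each protein's own estimated KD, plus a blank. For a 1 µM binder, use 20 µM to about 27 nM. At that affinity, the rates may be too fast to fit, so report KD from plateau response against concentration, using duplicate series. For any tighter variant with slow dissociation, allow 300 seconds for association and 600 or more for dissociation, and fit the rates. Repeat the original last to confirm that the receptor is still active.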